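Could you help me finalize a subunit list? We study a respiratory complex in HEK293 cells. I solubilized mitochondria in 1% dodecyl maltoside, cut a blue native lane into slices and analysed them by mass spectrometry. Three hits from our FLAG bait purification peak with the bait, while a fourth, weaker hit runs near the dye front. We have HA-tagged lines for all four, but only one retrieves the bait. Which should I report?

Keep all four in play, and start with the extraction. At 1%, dodecyl maltoside can remove a real subunit and leave the remainder running as a tidy peak.

1. Solubilize equal amounts of mitochondria in a series from 1% down to about 0.05%, checking that the bait is still extracted. Follow the bait and fourth hit on native gels. Laboratories disagree about where losses begin, and your complex may behave differently, so you need your own series.
2. Let repeatable co-migration lead your decision. When confirming the slice profiles by blot, include parental cells, as anti-HA can light up a high-mass band without any tag present.
3. Count a co-migrating protein as a member if it also precipitates above negative controls in one direction. Your FLAG purification can supply that evidence. The unsuccessful HA captures disqualify nothing, since authentic subunits can fail that way too.
4. If the fourth hit never joins the peak at lower detergent, consider moving its tag. Should co-precipitation remain its only support, describe it as associated.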